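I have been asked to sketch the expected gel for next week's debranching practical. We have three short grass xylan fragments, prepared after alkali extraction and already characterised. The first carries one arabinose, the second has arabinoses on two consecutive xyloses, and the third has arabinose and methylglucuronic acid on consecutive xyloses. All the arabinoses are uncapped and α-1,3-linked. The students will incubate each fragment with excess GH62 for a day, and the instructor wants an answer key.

Going by linkage, I would draw three shifted bands. But I also need to look one xylose to either side of each arabinose, because a decoration there can block GH62, perhaps sterically. A day with excess enzyme need not overcome that.

Only the first fragment has bare neighbours, so I will draw it moving to the position of its linear backbone. In the second, each arabinose may shield the other. In the third, the acid may shield the arabinose. For those two I predict unshifted bands and little or no free arabinose.

I will add separate GH51 digests, where I expect all three to shift, and undigested lanes for comparison. The third product will keep its acid, so I should not assign it to a linear standard. The first fragment doubles as proof that our GH62 is active.

This pattern rests on few enzymes, and other labs report mixed results. Before handing over the key, I will run all three fragments with our own stocks under the class conditions.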